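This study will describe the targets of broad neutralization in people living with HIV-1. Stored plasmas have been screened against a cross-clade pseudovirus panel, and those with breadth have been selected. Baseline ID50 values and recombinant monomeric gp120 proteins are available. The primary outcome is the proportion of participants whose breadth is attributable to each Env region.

The customary analysis sorts plasmas by gp120 adsorption and looks for N332 dependence only among those depleted. This can miss around half of N332 responses and inflate the apex, interface and gp41 categories. We will therefore test the N332 glycan supersite in every participant.

1. Each plasma will undergo three or four adsorption rounds, separately with gp120 from several strains it neutralizes. A control-to-treated ID50 ratio above two will count as an effect for each panel virus.

2. Weak depletion will leave N332, the V2 apex, the gp120-gp41 interface and the membrane-proximal external region (MPER) open. It will count only against the CD4-binding site, and provisionally, since evidence is sparse. Successful depletion will not eliminate the apex or interface.

3. All plasmas will be titrated against single and double supersite glycan knockouts alongside the parental pseudoviruses. Double knockouts reveal antibodies that can use a neighboring glycan. We will look for titer losses in more than three backgrounds, preferably spanning subtypes.

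4. Apex positions 160, 166, 169 and 171 will be tested concurrently, because apex responses need not depend on N160. Unexplained activity will prompt interface mutants. Reduced neutralization of virus made with kifunensine will indicate glycan involvement without locating it.

5. MPER calls will require peptide competition against HIV-1 strains. CD4-binding-site calls will require competition of neutralization by a resurfaced core, or blocking of adsorption by a non-broad antibody to that site. HIV-2 chimera neutralization and core binding alone overcall these targets.

6. Dominant specificity will follow from median titer loss and the fraction of viruses affected, with all assays reviewed together. Consistent knockout effects will override failed adsorption. Mixed and undefined outcomes will be allowed.

Because findings differ between laboratories, we will cross-tabulate depletion against N332 dependence in this cohort. Assignments will remain inferences until antibodies are isolated, as mutations can alter Env conformation.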